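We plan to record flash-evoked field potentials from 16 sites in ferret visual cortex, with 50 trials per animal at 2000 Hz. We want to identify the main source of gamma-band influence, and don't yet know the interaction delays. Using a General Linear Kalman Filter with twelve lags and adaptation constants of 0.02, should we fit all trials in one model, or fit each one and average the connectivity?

The choice affects how fast a very large model changes its mind. Whenever thousands of parameters are allowed to respond promptly to new data, some of what they respond to is noise. Speed is paid for in variance, whereas an average of separate estimates plays down whatever fails to repeat.

You have over 3,000 coefficients, and the joint model is the faster adapter. I would suspect it of inventing links between your sites, shrinking the real source's advantage until you could no longer pick it out. It behaves this way in rat evoked EEG at comparable settings. The evidence is narrow, so for ferret field potentials this remains something to check.

Take your second option, because joint fitting at this rate and these constants can lose the driver while fitting the signals very well. Keep 2000 Hz, start both constants at 0.02–0.05, and average squared partial directed coherence across trials and your gamma band. Expect somewhat delayed peaks. Twelve lags cover 6 ms, so add more if longer delays are plausible. Downsampling could make joint fitting workable, but might erase interactions whose duration you don't yet know.

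To test the choice, include a condition with a known source, such as local stimulation at one site. Its outflow should exceed the runner-up's, with a 95% bootstrap interval across animals wholly above zero.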